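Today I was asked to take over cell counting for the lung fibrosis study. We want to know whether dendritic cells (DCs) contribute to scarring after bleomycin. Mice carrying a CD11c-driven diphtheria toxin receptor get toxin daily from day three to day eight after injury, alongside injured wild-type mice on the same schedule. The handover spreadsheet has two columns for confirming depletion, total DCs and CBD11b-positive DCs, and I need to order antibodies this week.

Dosing runs right through the inflammatory phase, which matters. CD64+ inflammatory DCs could outnumber those in controls and keep both columns level while conventional DCs disappear. This is known from fungal allergy, so I need subset counts to learn whether bleomycin behaves similarly.

I'll order XCR1, Mgl2, CD26 and CD64 antibodies and give XCR1+ cDC1s, CD26-high Mgl2+ cDC2s and CD26-low CD64+ DCs their own columns. My verdict will come from the first two, using 1 − (mean depleted-group count / mean control count). The third will show whether inflammatory cells filled the gap.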